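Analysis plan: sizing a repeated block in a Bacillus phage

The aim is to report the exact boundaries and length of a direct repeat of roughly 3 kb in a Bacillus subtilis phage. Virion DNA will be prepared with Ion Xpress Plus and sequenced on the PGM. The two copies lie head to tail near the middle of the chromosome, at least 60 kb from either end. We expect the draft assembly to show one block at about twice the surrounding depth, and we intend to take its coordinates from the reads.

A block of doubled coverage arises when an assembler merges two identical copies and reads from both map to one place. Terminal and internal repeats both produce this pattern.

For long terminal repeats in Bacillus phages, the boundaries are usually inferred from where reads stop. In Ion Torrent libraries, even a dominant read-edge peak can lie about 75 bp inside the physical end, making the repeat too short. Our copies, however, are at least 60 kb from an end. DNA continues through every boundary, so each is identified by the sequence within reads that cross it. Neither losing terminal DNA nor breaking molecules at a favoured site would change that sequence.

We will therefore use the ordinary analysis for a tandem duplication. We will locate the doubled block, collect the split reads joining its last bases to its first, and align their consensus to the draft. The two breakpoints will be reported directly from that alignment, with the unit length calculated as the last coordinate minus the first, plus one.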